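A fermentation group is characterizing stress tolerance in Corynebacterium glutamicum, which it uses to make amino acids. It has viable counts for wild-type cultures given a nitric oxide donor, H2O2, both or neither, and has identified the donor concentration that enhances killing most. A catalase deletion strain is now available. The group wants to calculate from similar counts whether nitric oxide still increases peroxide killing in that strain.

Survival reflects the net result of opposing effects. With surviving fractions S, define I = log10[S(both) / (S(donor) × S(H2O2))]. Schematically, I = P − C − R, representing protection, catalase inhibition and respiratory sensitization. Deletion removes C. If R saturates early while P keeps growing, the wild-type optimum can give I ≈ 0 despite substantial R. Lowering the donor shrinks P while preserving R.

Therefore, at bacteriostatic H2O2, seek negative I between the lowest respiration-blocking donor dose and five times that. Catalase-deficient E. coli calls for about 0.06 mM DEA NONOate with 0.5 mM H2O2. Whether Corynebacterium behaves similarly needs this titration.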